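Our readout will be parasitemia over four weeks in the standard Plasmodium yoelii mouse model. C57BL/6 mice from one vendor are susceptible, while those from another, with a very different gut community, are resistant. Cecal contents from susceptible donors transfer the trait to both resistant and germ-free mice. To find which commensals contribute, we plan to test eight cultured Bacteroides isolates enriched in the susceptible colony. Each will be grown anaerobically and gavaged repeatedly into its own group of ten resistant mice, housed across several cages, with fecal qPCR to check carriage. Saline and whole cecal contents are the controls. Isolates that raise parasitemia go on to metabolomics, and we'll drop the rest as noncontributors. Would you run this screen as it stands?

Let's see, the cecal transfer works even in resistant mice, so their resident community can be overcome. A cultured isolate might not establish as readily, but repeated gavage and qPCR address that. Several cages per group guard against cage effects, and your controls will show whether the assay worked. I'd be inclined to believe a clear positive.

What about a negative, though? Giving one organism and looking for disease comes from work on pathogens, where one organism is enough. Your evidence is that a whole community is enough. Even the germ-free recipients got everything together, so nothing yet says that a single member can carry the trait.

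And would a Bacteroides behave the same way without its usual neighbors? These organisms break down glycans and release products that other bacteria convert further, so an effect on the host could easily need a partner. The resistant mice might supply one, but their community is very different, so we can't assume that. An isolate could then colonize well, pass your qPCR check and leave parasitemia unchanged, despite being essential in the susceptible colony. That could happen with all eight, and you'd discard them all.

Pooling them would help only if the partners were among the eight. The one place we know any necessary partners exist is the susceptible cecal material. At full dose it may leave no room for an increase, so we'd want a dose that transfers the trait only weakly. Dilution could lose rare partners, though, and an isolate that's already plentiful might add nothing, so negatives would still be inconclusive.

So I wouldn't run it as it stands. I'd titrate susceptible cecal contents to a weak effect, then test each isolate on that background against the background alone. Take those that raise parasitemia to metabolomics, and keep the rest as unresolved.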